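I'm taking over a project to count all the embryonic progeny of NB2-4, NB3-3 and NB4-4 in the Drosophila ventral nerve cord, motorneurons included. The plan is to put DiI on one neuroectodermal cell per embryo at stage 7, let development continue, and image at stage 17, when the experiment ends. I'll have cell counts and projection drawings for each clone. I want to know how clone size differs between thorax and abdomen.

These three delaminate late, so would early labelling shortchange me? It would with heat-induced Flybow. There, a stage 5–8 shock gives too few of these clones, and I'd add a stage 11 cohort. Even then, NB2-4 would lack its motorneuron, and early neuroblasts would usually lack their first-born cells.

But I'm applying dye directly. It is in the progenitor's membrane before delamination and passes to all its progeny, with no recombination step involved. The Flybow problem doesn't apply, whatever causes it. DiI wouldn't suit tracing into the late larva, but I stop at stage 17.

So the routine method is the right one. I'll aim at the appropriate neuroectodermal positions, confirm that only one cell took up dye, and discard embryos with multiple labelled cells or damage. At stage 17 I'll identify each clone against the reference lineages, note its segment and count its cells. Then I'll compare thoracic and abdominal counts within each lineage. I'm going ahead with stage 7 DiI labelling as planned.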